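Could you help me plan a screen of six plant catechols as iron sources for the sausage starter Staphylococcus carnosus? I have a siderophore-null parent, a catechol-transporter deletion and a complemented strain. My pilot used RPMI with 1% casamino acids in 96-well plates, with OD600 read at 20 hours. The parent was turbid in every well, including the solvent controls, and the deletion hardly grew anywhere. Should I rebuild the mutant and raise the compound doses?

Check the medium before doing either. Casamino acids can carry catechol-like compounds that deliver iron through the transporter you deleted. Your solvent controls may therefore contain a ligand already, leaving the parent little to gain from your compounds and making a sound mutant look sick. This has been seen in two staphylococcal species, but the active substance and its prevalence among suppliers are unsettled, so test your own bottle.

1. Wash the parent and mutant and inoculate them at equal density, without test compounds, into plain RPMI and RPMI with casamino acids. Run each medium with and without about 20 µM FeCl₃.

2. Look for a parent advantage that comes with the supplement and disappears with iron. Confirm that the complemented strain regains that advantage. If the deletion still lags with iron, investigate another defect.

3. Use plain RPMI if it gives enough growth with iron. Otherwise, add filter-sterilized purified amino acids, covering any auxotrophies, at the lowest level that gives good iron-replete growth. This replacement is a precaution, so repeat the first comparison with it. Do not rely on Chelex to clean the hydrolysate, because it removes metals and may leave organic ligands.

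4. If you must keep casamino acids, reserve one lot and titrate heat-inactivated horse serum until the parent stops growing unaided but norepinephrine still rescues it. Start around 0.05–0.2% serum and 50–200 µM norepinephrine, and titrate again for any new lot or organism.

5. Begin screening only when both strains grow poorly without ligand, both grow with excess iron, and norepinephrine rescues the parent but not the deletion.

6. For each strain and compound, calculate gain as blank-corrected OD with compound minus blank-corrected OD without it. Use matching cell-free blanks, since catechols can darken. Credit the transporter when the gain shrinks in the deletion and returns with complementation.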